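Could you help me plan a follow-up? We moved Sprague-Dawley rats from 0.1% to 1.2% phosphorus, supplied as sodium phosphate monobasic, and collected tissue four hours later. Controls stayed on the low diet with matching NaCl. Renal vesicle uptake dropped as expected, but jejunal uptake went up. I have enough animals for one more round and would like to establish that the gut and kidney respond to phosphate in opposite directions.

Spend that round separating phosphate from acidity. Your monobasic salt delivered both, while NaCl supplied neither. The intestinal increase you describe has not been replicated when diet pH was held constant. That comparison is weak, though, and published findings are inconsistent, so test it with three simultaneous groups.

Give one group the low diet, one your existing high diet, and one a high diet made with mixed salts. For the mixture, the dibasic share in moles is 1/(1 + 10^(7 − target pH)). At pH 7.2, try 41.3 g K2HPO4 plus 17.7 g NaH2PO4 per kilogram. Suspend each food in water the same way, read its pH, and adjust the low and mixed diets until they agree.

Control sodium and potassium across the groups, and monitor bicarbonate and urinary pH. Keep your four-hour interval, calculate the phosphorus each rat consumes, and retain the renal assay as a positive control.

Higher jejunal uptake on both high diets would support your interpretation. If only your existing diet raises it, the formulation is implicated. For now, report a response to a NaH2PO4-supplemented diet.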